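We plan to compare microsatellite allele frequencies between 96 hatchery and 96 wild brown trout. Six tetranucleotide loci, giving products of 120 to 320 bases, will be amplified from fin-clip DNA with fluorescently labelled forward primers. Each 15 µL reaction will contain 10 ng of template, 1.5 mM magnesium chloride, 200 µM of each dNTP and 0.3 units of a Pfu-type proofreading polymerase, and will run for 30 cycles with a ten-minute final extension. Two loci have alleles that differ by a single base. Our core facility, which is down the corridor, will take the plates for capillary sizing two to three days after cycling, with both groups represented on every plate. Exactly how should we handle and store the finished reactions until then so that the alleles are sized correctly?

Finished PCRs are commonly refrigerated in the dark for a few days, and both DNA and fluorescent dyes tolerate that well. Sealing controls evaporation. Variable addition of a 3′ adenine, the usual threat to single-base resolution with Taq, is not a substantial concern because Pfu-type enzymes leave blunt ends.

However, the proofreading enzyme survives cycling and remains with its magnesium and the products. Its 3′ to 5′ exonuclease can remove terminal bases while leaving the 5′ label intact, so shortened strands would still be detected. Would any strands actually stay shortened under these conditions? A base removed from a blunt end leaves a recessed 3′ end, which the same enzyme refills from the opposite strand. Net trimming therefore becomes important mainly when nucleotides run out.

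Each reaction starts with 4 × 200 = 800 µM of dNTPs, or 12 nmol in 15 µL. At about 310 g per mole of incorporated nucleotide, that could make roughly 3.7 µg of DNA. Even an assumed generous yield of 1 µg leaves over 70% unused. Refilling remains strongly favoured, and refrigeration greatly slows an enzyme that works best near 72°C. Neither lengthening nor shortening should be appreciable within three days, and having both groups on every plate keeps storage time from being confounded with origin.

The plates should simply be sealed well, protected from light and kept at 4°C in their own reaction mix until the facility prepares them as usual in formamide with size standard. Freezing would also work, but is not required. The alleles, including those one base apart, are very likely to size just as they would when fresh.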